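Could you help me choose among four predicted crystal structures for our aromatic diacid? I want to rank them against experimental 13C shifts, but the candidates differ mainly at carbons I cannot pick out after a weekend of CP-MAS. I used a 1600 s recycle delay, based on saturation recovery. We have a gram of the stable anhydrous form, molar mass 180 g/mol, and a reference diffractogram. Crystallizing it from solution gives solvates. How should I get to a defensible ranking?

Your ranking needs those missing shifts, and about fifty scans daily will hardly deliver them. Ball-mill 200 mg dry with 2.4 mg anhydrous CuCl2 (1.6 mol%) at 30 Hz for 30 minutes. Even without solvent, this paramagnetic additive can shorten proton T1 from over 1000 s to around a second and leave the polymorph intact. Its generality is uncertain, so confirm that the diffractogram still matches. Then remeasure T1, recycle at 1.3 times that value, and rank the candidates once the deciding peaks are clear.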